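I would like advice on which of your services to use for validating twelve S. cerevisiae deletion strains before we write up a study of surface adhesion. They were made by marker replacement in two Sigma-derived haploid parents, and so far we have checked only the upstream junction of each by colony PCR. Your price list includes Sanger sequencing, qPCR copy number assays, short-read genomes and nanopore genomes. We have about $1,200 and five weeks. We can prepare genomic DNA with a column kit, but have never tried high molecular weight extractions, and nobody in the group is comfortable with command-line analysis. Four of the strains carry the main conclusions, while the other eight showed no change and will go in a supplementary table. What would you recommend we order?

I would order short-read genomes for the four key strains and both parents, and validate the other eight by PCR. Column DNA is suitable, and genomes can reveal aneuploidy and secondary mutations, both of which can alter adhesion.

1. This week, check all twelve by PCR for the downstream junction and loss of the coding sequence, using the parents as controls. This is enough for the supplementary strains.
2. Request a quote for six genomes at about 50x coverage with paired 150 base reads, including analysis. Confirm that it fits your budget and can be delivered within three weeks.
3. Submit RNase-treated DNA from the stocks you phenotyped. About 500 ng each, measured by fluorometry, is usually ample.
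4. Ask for a report covering each deletion, extra cassette insertions, chromosome copy number and variants relative to the parent, using a Sigma1278b reference. Have it list premature stops and frameshifts in the parents too. The Sigma strain MLY40α has a stop in RIM15 that exaggerates some deletions' effects on colony wrinkling. Adhesion may not be affected, but if a parent carries it, retest its key deletions with RIM15 intact.

If the quote is too high, order Sanger sequencing of both junctions and marker copy number qPCR for the four key strains, plus a read across RIM15 codon 406 in each parent, accepting that these miss mutations elsewhere. Nanopore is worth the new extraction only if you need to resolve repeat lengths in genes such as FLO11.

While you wait, complement the four key deletions or test independent transformants, since reviewers will want evidence that each deletion causes its phenotype.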